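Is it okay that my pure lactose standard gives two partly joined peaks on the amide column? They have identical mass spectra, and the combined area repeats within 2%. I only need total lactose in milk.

Yes, that's normal. The two peaks are almost certainly the alpha and beta anomers of lactose, which interconvert slowly enough for an amide column to partly separate them. Identical spectra fit that explanation, and a combined area repeating within 2% is fine for total lactose.

I'd keep your method and run the milk this way:

1. Integrate both peaks together with one baseline, identically in standards and samples. Their ratio can shift without affecting the total, settling at roughly 40% alpha and 60% beta in water.

2. Make the aqueous stock several hours ahead so that it reaches that balance at room temperature. Check whether you have lactose monohydrate, and if so multiply its mass by 0.95 to report anhydrous lactose.

3. Dilute well-mixed milk 100-fold in water, add three volumes of acetonitrile and centrifuge to remove protein. Cow's milk contains about 48 g/L, so this gives around 120 µg/mL. Dilute further into your calibration range with 75% acetonitrile, since watery injections distort the peaks.

4. Calibrate on the summed area with about six levels in the same solvent, starting with 0.5 to 20 µg/mL and narrowing the range if the response flattens. Carbon-13 labelled lactose is the best internal standard for correcting suppression and drift.

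5. Check a spiked milk sample, aiming for about 90 to 110% recovery, and confirm that two dilutions give the same result.

If you'd prefer a single peak for easier integration, try about 0.1% ammonium hydroxide in the mobile phase at 35 °C, provided your column tolerates high pH. A warmer column also helps, as both changes speed up interconversion.

The main exception is lactose-free milk, where lactase treatment creates other disaccharides with the same mass that can overlap the small remaining lactose peak. That needs a separation shown to resolve them, such as high-performance anion exchange with pulsed amperometric detection. For ordinary milk, you can go ahead as you are.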